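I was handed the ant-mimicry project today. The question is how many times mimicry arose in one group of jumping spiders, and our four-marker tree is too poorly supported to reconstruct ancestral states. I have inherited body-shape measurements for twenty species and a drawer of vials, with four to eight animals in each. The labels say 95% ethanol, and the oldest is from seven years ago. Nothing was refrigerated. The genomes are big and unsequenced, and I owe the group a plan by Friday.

Counting origins needs a firm tree, and that calls for many orthologs. My first instinct is to budget for live spiders, but finding twenty species would take seasons. Baits would tie me to a fixed set of loci, and genome skimming would buy mostly noncoding sequence and disconnected exons.

All three options assume the drawer has no usable RNA, and I haven't checked that. Ethanol this strong probably slows breakdown by dehydrating the tissue, and I only need pieces that overlap. Such spiders can give close to 90% BUSCO recovery and a few thousand shared single-copy genes. RNA therefore goes first.

I'll pilot three vials, including the seven-year-old one, and leave a voucher in each. I'll blot one spider per vial, grind all of it over liquid nitrogen, and extract with 900 µl of TRIzol, using 8 µl of glycogen so that I don't lose a tiny pellet. Then I'll rank the extracts on a Bioanalyzer Pico chip. I must read the traces themselves, because the natural 28S break can make decent RNA score badly.

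The best samples get low-input cDNA synthesis and amplification, then Nextera XT. I'll bead-select from both sides for 500–700 bp and request paired 250 bp reads.

On the computer, I'll run rnaSPAdes, then CD-HIT at 90% identity, then coding-region prediction on the longest transcripts. Whole bodies include last meals and microbes, so those sequences must come out. I'll use HaMStR against curated arachnid OrthoDB groups at an E-value below 1e-20, with OMA as a second opinion. Alignments enter the tree only if they reach 200 amino acids and are at most half missing. Then I can map mimicry.

I don't know what fraction of extracts will fail, or how many genes will be partial. Friday's plan will include spares, separate tallies of complete and fragmented BUSCOs, a 3′ bias check, and read subsampling to set depth. Species that fail repeatedly go on the list for DNA or fieldwork.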